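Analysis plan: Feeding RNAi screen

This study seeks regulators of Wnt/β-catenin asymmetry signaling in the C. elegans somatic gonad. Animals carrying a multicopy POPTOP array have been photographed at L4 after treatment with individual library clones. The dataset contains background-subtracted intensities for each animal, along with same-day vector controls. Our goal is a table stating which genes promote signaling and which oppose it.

The natural first move is to label bright knockdowns as inhibitors. We will avoid this because gonadal POPTOP can climb with nuclear POP-1, and losing the activator LIT-1 doubles or triples it. Hits will initially be listed only as brighter or dimmer. Classification will require gonadal GFP::POP-1 imaging plus seam cell counts after maternal RNAi. Excess nuclear POP-1 with fewer than 16 cells per side will mark a possible activator, however bright. Uncorroborated hits will remain unclassified. Because laboratories report mixed results, we will check our own lit-1 mutant's response first.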